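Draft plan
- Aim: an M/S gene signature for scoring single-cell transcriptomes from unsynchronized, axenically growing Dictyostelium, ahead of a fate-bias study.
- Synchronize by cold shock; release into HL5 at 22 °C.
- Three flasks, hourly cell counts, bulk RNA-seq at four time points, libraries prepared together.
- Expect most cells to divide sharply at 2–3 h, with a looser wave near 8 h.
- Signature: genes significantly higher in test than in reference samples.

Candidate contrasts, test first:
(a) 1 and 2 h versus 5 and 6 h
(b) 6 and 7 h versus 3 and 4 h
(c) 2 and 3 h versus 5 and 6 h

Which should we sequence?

Divisions at 2–3 h and near 8 h imply a cycle of roughly six hours. Dictyostelium has essentially no G1, and mitosis and S phase together take under an hour or so. By the time cell counts rise, replication is already under way, so transcripts needed for both processes should accumulate beforehand, in late G2. The useful test window is therefore likely to precede division. Contrast (c) straddles the first division and may catch those transcripts falling, whereas (a) and (b) each lead into a wave.

The first wave is sharper, which favours (a) for amplitude. However, samples at 1 and 2 h also come from cells just rewarmed after prolonged cold. Recovery affects virtually every cell and can shift many genes severalfold, while the cycle signal involves a limited gene set in the synchronized fraction. Both (a) and (c) put early samples in the test group, so any decaying stress transcript qualifies as M/S. Three flasks and joint library preparation would only make that shared artefact more significant. In unsynchronized cells, the resulting score could partly measure stress, which could itself correlate with fate.

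Contrast (b) reverses that direction. Its test cells have had six or seven hours to recover, and lingering cold-induced transcripts should be higher in the reference, so the one-sided rule excludes them. Its test samples fall one to two hours before the second division, and its reference follows the first. The looser wave and residual S-phase cells at 3 h will reduce sensitivity, especially for transcripts peaking late. Genes rising with renewed growth could also enter, although both groups are past the steepest recovery and cell density changes little between the waves. For a score averaged over many genes, losing some true members is less damaging than including a coherent stress programme.

Sequence (b), 6 and 7 h versus 3 and 4 h. Before making libraries, confirm from the planned counts that a second wave occurred near 8 h, and repeat the synchronization if it did not.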